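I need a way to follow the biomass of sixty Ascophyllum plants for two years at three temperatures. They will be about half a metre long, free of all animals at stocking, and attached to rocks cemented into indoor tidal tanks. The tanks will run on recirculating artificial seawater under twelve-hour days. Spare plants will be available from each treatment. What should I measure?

I cannot weigh them, so bundle size is the natural substitute, though it counts anything among the shoots as plant. That reminds me of dividing cells, whose swelling can register on a mass sensor and be misread as biosynthesis. On a shore, mussels pad out the widest girth and stitch the shoots together so that separating them does damage. That forces a retreat to the less precise girth 2–3 cm above the holdfast.

For that to happen, mussels must get in. None will arrive on these plants, and artificial seawater brings no larvae. I can gather the loose shoots, record length and maximum circumference, and calibrate length times circumference squared against the weights of the spares.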